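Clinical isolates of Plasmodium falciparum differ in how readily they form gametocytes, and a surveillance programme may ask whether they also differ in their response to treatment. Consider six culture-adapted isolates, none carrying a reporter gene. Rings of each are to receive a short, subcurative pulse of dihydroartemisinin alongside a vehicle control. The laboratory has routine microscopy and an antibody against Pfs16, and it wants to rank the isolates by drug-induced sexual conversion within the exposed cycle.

Most workers would begin by ranking the isolates on their gain in Pfs16-positive cells. However, dihydroartemisinin-treated rings can show such a gain in the same cycle while yielding no detectable extra gametocytes, perhaps because the drug activates some gametocyte genes without further development. A vehicle control cannot reveal an effect that needs the drug.

Build the ranking on morphology instead.

1. Wash out the drug on day 0 and suppress multiplication with N-acetylglucosamine.
2. Record total parasitaemia in every arm on day 1, before schizont rupture.
3. On day 4, score clearly D-shaped or elongated gametocytes per red cell by Giemsa, leaving out doubtful round forms.
4. Express conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia, and rank the treated-to-vehicle ratios.

Show gametocytaemia as well, because a falling denominator can inflate the rate. Use doses that most parasites survive in parallel unblocked cultures, and smear again later to catch delayed development. The discrepancy is poorly documented and may vary among isolates, so tabulate Pfs16 separately for each. An isolate that responds only by staining has no demonstrated increase in conversion.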